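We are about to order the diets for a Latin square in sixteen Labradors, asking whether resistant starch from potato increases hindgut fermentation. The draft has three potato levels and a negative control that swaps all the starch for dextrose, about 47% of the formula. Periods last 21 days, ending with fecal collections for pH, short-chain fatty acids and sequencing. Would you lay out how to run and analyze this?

Replace the dextrose with digestible starch, and confirm normal stools before interpreting any fermentation result. Your planned sugar load can give dogs diarrhea, probably by osmosis. The accompanying high pH, low fatty acids and disturbed microbiota would flatter every potato diet.

1. Make the control with pregelatinized starch, or thoroughly extrude the same recipe. Pilot it in a few dogs. Evidence across labs is mixed, the substitute's tolerance is unproven, and no safe dextrose level is established, so you need your own check.

2. Assay resistant starch in each finished food. Ground samples may misrepresent what reaches the colon, and assays that read glucose can count dextrose as starch.

3. Score stools daily from 1 (liquid) to 5 (hard), aiming for 3.5–4. Tabulate scores, fecal dry matter, intake and weight change by diet before opening the laboratory results. This table determines which comparisons mean anything. Fecal output cannot replace it, since liquid stool gets lost.

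4. Calculate acids per gram of dry feces as wet concentration divided by dry matter fraction. For 30% dry matter, divide by 0.30. This handles extra water, but differences caused by diarrhea can survive it.

5. Keep all three potato levels and test every pair of diets. Suspect the control if the potato diets cluster together and differ from it by similar amounts.

6. Read diversity next to the clinical records, because dogs with diarrhea can have the higher Shannon index.

7. Should the control cause diarrhea, report that as the likely origin of its differences and analyze the tolerated diets separately. If you cut back to two diets and that happens, the starch effect is undeterminable. If you keep the sugar and lack stool records, acknowledge diarrhea as a likely explanation.

Finally, space your doses widely. Going from around 0.5% to 2% may scarcely affect total acids or taxa, and processing differences can blur the comparison. A flat result there would not show that resistant starch is ineffective.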